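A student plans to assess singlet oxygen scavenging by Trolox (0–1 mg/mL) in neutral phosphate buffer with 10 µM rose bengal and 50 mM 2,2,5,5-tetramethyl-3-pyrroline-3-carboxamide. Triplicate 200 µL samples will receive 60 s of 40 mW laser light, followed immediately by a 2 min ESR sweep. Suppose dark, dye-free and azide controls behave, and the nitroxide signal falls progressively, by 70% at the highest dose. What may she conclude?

Illuminated rose bengal transfers energy to dissolved oxygen, forming singlet oxygen. This oxidises the hindered amine probe, which is ESR-silent, to a stable nitroxide with a three-line spectrum. A scavenger competes for the singlet oxygen, so less nitroxide accumulates. The dark and dye-free controls show that the signal needs both light and sensitiser, and suppression by azide supports singlet oxygen as its source.

The signal would also fall if Trolox destroyed the nitroxide after it formed. To explain this result, that reaction would have to remove most of the radical within about three minutes. Ascorbate can reduce nitroxides appreciably, but Trolox is a phenol, and transferring its hydrogen atom to a nitroxide is energetically unfavourable and slow at neutral pH. Five-membered nitroxides such as this one are also among the more resistant to reduction, so direct loss should be negligible here.

The size of the effect is reasonable too. The top dose is about 4 mM, and a quenching constant of roughly 10⁸ M⁻¹ s⁻¹ would let Trolox compete effectively with the decay of singlet oxygen in water, which takes a few microseconds.

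She may conclude that Trolox shows dose-dependent singlet oxygen scavenging activity in this assay, lowering nitroxide formation by 70% at 1 mg/mL. She should plot percentage inhibition against concentration, show the spread of the triplicates, and report the concentration giving 50% inhibition under these conditions.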